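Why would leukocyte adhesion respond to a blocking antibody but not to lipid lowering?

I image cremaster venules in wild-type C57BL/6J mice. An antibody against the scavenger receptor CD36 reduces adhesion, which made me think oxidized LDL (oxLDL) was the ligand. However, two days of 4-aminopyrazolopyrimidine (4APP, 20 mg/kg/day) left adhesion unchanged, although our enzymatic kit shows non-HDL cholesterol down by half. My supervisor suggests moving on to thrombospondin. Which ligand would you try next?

What stands out is that your mice have their oxidizing machinery intact, and your only evidence of ligand removal is a cholesterol kit. That kit cannot tell you how oxidized the surviving LDL is.

With brief 4APP treatment, oxidation per unit of LDL can rise almost twofold. Multiply that by an LDL concentration of half the vehicle value and you get a total oxLDL near the vehicle value. CD36 may be seeing as much of it as ever, about twice what your kit implies.

Before changing ligands, do the following.

First, draw fresh blood from both groups and protect it at once with EDTA and antioxidants. Cholesterol is still useful for showing that the injections took effect.

Second, run immunoassays for apolipoprotein B (apoB) and for oxidized phospholipids, using antibody E06. Load by plasma volume, and include both native and oxidized LDL as references.

Third, make your decision on oxLDL per mL. This matters most. The decrease must clear a threshold drawn from your assay's repeatability and the differences among control mice. Show E06/apoB too, but read it only as how oxidized each particle is.

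Fourth, purify LDL on a gel filtration column, combining mice if volume is short. Compare lipid hydroperoxides at the same protein concentration, then multiply their fold change by the LDL fold change to check the total.

Fifth, if oxLDL has stayed put, go after its formation as well. Nox2 oxidase knockouts carry reduced, still measurable amounts. Compare treated with vehicle knockouts, and treated with vehicle wild types, because the mutation could alter adhesion independently.

Finally, if adhesion falls with confirmed depletion, replace LDL in oxidized or native form at identical apoB concentrations. Only oxLDL should bring adhesion back. Assay each native preparation, since some are already partly oxidized.

This offset is thinly documented and unexplained, and its vascular consequences are untested. Your own plasma measurements should settle whether it applies.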